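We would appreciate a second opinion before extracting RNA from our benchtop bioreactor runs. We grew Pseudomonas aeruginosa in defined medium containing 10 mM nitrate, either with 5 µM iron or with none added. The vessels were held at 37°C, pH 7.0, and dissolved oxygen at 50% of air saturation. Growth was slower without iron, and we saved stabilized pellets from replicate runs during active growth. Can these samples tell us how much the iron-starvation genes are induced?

Your dissolved oxygen setting is the deciding detail. At half of air saturation, these cells were growing aerobically, so your comparison is suitable.

Iron omission becomes unreliable when P. aeruginosa depends on nitrate respiration in anoxic medium. Growth can then nearly cease with little rise in PrrF or pvdS, and adding calprotectin to iron-replete medium is the better treatment. Not every laboratory finds this, so test it if you ever run anoxic vessels. Your present cultures need no such change.

Look through the oxygen logs to confirm that the setpoint held, then extract the pellets with a procedure that retains small RNAs. Remove DNA and measure PrrF, pvdS, and phuR by RT-qPCR, including controls without reverse transcriptase. Normalize to reference genes that are steady across both conditions, and express each low-iron result relative to its replete control. Count each independent run as one biological replicate.

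You should see clear induction, which you can cross-check against pyoverdine fluorescence in any saved supernatant. Report the result as the aerobic response to iron limitation.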